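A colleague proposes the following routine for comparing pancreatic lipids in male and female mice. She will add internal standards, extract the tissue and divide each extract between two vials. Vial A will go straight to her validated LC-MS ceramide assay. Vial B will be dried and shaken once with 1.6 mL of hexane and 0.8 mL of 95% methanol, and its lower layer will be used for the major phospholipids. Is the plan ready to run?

Yes, it is ready. A hexane wash over 95% methanol causes trouble when pancreatic ceramides are read from the methanol layer, where their signal is less than half what anhydrous methanol would give. Her ceramides come from vial A, which never goes through the partition, so that water cannot affect them.

Vial B supplies only the major phospholipids, and these stay mostly in methanol at 5% water in this single 2:1 partition. Each measurement therefore has a suitable preparation. She should keep her solvents and proceed with the routine as outlined.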